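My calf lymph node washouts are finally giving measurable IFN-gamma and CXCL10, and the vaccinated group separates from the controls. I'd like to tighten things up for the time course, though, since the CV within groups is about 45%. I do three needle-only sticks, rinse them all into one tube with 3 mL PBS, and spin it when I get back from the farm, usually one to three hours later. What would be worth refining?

I'd tackle the variable delay first, since cells can release or consume cytokines while they wait. Spin at the farm within 15 to 30 minutes (about 400 g for 5 to 10 minutes) and freeze the supernatant on dry ice. Failing that, put tubes straight on wet ice and keep the delay consistent.

Next, reduce the PBS to an accurately measured 1 mL, which lifts readings away from the noisy bottom of the curve. Record blood staining, and see whether adjusting for total protein reduces the spread. Keep pooling the three sticks for now. In human nodes the first can give less protein and vary more than the second. Calves may differ, so if the spread persists, assay the sticks separately in a few before dropping the first.

A 45% CV is quite respectable for calves, though, and much of it may be biological. Take a prevaccination baseline, analyse log changes within each calf, and run each animal's whole series on one plate, with any protocol changes settled beforehand.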